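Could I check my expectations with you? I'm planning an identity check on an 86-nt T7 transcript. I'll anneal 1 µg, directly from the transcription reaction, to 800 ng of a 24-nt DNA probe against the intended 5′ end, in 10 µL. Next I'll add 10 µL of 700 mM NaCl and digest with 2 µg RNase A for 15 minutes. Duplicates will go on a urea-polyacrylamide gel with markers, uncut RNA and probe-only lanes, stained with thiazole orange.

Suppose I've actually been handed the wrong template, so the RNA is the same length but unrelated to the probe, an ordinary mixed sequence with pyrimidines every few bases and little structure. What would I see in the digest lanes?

You'd see the DNA probe, running as it does in the probe-only lane, with no protected RNA fragment and no 86-nt band. Both duplicates should look alike, perhaps with a faint haze of tiny fragments near the dye front.

An unrelated transcript has nowhere to form a long duplex with the probe, so it stays single-stranded. RNase A cuts after unpaired C and U, and with pyrimidines every few bases, that leaves pieces only a few nucleotides long. Those stain poorly or run off the gel. The probe survives because RNase A doesn't digest DNA.

Could the salt let some RNA survive and pass for a protected fragment? You end up at 350 mM NaCl, which stabilizes duplexes and makes the enzyme selective for single strands, but it still cuts single strands readily. To leave a band of around 24 nt, you'd need a long, stable hairpin or a long run of purines, and this RNA has neither. A chance match of a few bases to the probe wouldn't protect anything near that length. And you have 2 µg of enzyme for 1 µg of RNA, about 100 µg/mL, which is ample for 15 minutes.

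Any template DNA carried over might show faintly higher up, as it would in the uncut lane. So the uncut RNA will look the right size, but the digest will give you essentially probe alone, correctly failing the identity check.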